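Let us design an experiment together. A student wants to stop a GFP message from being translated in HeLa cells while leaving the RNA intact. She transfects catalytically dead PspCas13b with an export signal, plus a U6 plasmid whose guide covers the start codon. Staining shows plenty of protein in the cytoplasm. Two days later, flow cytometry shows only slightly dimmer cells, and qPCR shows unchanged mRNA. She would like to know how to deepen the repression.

She has located the protein, but the working complex has two parts. Where is the guide? When U6 makes it, most stays in the nucleus, away from the ribosomes. This holds even for Cas13b, which people pair with U6 all the time. You can get partial repression or none from a perfectly good spacer.

The change that matters is to borrow the cell's route for making U1 snRNA, which yields a capped RNA that is exported. Follow the construct with me from left to right.

First, draw the human U1 promoter, around 400 base pairs. Second, put an adenosine at position +1. Guanosine is a poorer choice, and a pyrimidine makes the start site wander. Third, put the guide where the whole snRNA body used to be. Stem-loop 4 goes, and so does the Sm site. Why? Because natural U1 uses its Sm site to return to the nucleus, and we want a one-way trip. For her enzyme, the guide is a 30-nucleotide spacer followed by the direct repeat, and she can reuse her spacer. Fourth, preserve the ten or so native nucleotides downstream. Fifth, close with the U1 3′ box, which directs formation of the RNA's end and takes the place of a terminator or polyadenylation signal.

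Her protein stays as it is, exported and free of nuclear localisation signals.

How will she know it worked? She first confirms that the spacer supports cleavage by active Cas13b. She then returns to the dead protein and tests the two cassettes side by side, normalising each to its own non-targeting guide. For localisation, she does RNA FISH in cells that also express Cas13, since the free guide appears to be short-lived.

Remember that support for blocking comes from PspCas13b and transient reporter assays, so she must measure her own effect size. Remember, too, that for a nuclear job such as splicing, you would keep U6.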